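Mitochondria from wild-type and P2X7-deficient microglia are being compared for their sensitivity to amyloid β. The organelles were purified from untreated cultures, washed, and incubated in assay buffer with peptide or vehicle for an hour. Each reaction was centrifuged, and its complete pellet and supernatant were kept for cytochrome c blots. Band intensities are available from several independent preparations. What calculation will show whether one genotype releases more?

The calculation follows from listing where the protein can go. Let T be the total cytochrome c, M the amount remaining in mitochondria, C the soluble amount recovered, and V any amount carried outside those two fractions. Conservation gives T = M + C + V, so the released fraction is (C + V)/(M + C + V).

In living microglia treated for many hours, V may be substantial. Limited evidence suggests that these cells shed cytochrome c in microvesicles, with loading dependent on P2X7. Discarding their medium can then shrink or reverse a difference between genotypes. Such experiments call for collecting vesicles and measuring mitochondrial loss against each line's untreated control.

In this experiment, the mitochondria were purified before they met the peptide. There were no intact cells to export anything, and both parts of every reaction were retained. Setting V to zero gives the familiar expression f = C/(C + M), which is appropriate here. Apply it as follows.

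1. Subtract the background from each band, and confirm that the signals lie within the linear range of detection.
2. Scale each signal to its whole fraction. If a lane contains a tenth of the supernatant, for example, multiply its signal by ten to obtain C. Treat the pellet in the same way to obtain M.
3. Calculate f = C/(C + M) for every tube. Because each tube supplies its own total, small differences in mitochondrial input cancel.
4. For each genotype, calculate R = 100 × (f_peptide − f_vehicle). This subtracts the background leakage caused by isolation and incubation.
5. Calculate R(wild-type) − R(deficient) for each independent experiment, and report the mean difference in percentage points with its confidence interval.

A positive difference whose interval excludes zero supports greater peptide-induced release from wild-type mitochondria under these conditions. The pellet and supernatant measurements already in hand are sufficient for that comparison.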